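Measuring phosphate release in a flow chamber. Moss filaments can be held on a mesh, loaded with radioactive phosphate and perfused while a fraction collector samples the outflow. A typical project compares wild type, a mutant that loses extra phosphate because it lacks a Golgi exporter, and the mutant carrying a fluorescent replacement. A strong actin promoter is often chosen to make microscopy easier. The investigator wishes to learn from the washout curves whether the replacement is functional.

A washout curve records how much phosphate leaves, whatever its route. When the exporter is missing, phosphate apparently travels out with secretory traffic. When it is greatly overproduced, loss can be equally rapid, probably because a trace of active protein reaches the plasma membrane. A sound replacement can thus reproduce the mutant curve while restoring growth and residing mostly in the Golgi.

The choice of lines therefore matters more than any refinement of the apparatus. Prepare at least two with the fusion under the native promoter, and compare their transcript levels with wild type. Base the verdict on these lines, however dim they are.

Load them for about two hours, in parallel with wild type, the mutant and any overexpressor. Wash cold, perfuse with unlabeled phosphate, and finally count the tissue. Fractional efflux is the sum of counts in the collected fractions divided by that sum plus tissue counts. A wild-type value at native expression establishes that the fusion works.

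Investigate an overexpressor with high efflux as an experiment in its own right. First repeat the washout with labeled sulfate, whose release should be unchanged unless the cells are generally leaky. Next examine protoplasts with a plasma membrane marker, holding microscope settings constant across lines and looking for weak signal at the perimeter. Then compare perfusion with 100 micromolar brefeldin A against solvent, using the mutant to confirm that the drug suppresses excess release in this tissue. Surface transport should resist it better, but this expectation is untested and the drug has other trafficking effects. Lastly, overexpress the fusion in wild type beside an empty-vector control. Any increase there cannot reflect a failure to complement.

Selective phosphate loss with a fluorescent perimeter suggests active protein in the wrong place. That explanation remains indirect, no expression threshold is known, and transporters differ, so each needs its own test.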